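A purification tag is meant to retrieve a protein in working order. On the inner tail of the adenosine A2A receptor, however, a bulky tag weakens signalling while antagonist binding stays normal, probably by obstructing the G protein. Moved outside the cell, it leaves that signalling intact. A handle is best placed away from where partners work.

**Worked case**

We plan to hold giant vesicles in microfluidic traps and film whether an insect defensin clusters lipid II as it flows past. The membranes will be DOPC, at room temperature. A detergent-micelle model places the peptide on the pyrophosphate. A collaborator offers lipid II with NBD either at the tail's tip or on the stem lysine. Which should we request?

The options differ in how near the attachment lies to a recognition surface, where it could crowd out a partner. Lipid II's headgroup, including the stem, resembles the receptor's inner face, so labelling there risks a false negative. The model cannot exclude this, because micelles can misrepresent membrane contacts.

Request the tail-labelled version. The lysine dye probably interferes with stem-engaging ligands and can hide their clustering entirely, though this rests on one fungal defensin and remains a suspicion here. Use about 0.4 mol% probe. Since some ligands engage the tail too, verify assembly without dye, by atomic force microscopy on bilayers containing 1 mol% native lipid II and controls lacking it.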